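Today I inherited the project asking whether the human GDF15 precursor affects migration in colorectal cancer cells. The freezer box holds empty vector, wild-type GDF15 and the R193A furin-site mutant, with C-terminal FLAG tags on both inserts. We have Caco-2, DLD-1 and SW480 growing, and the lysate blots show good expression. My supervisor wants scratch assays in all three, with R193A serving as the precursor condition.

Before scratching anything, I need to know what each line releases. R193A resists processing in SW480 but still gives mature-sized protein in Caco-2, so I could credit the precursor with the mature protein's work. I can't assume either behavior for DLD-1. Our lysates don't help, since even wild type is nearly all precursor inside colorectal cells.

I'll scan the full precursor for arginines separated by two residues. One such motif lies at 209–212, in the mature domain. Cutting there would remove 16 residues, under 2 kDa, which I could easily miss. That explanation is still untested.

I'll transfect all three plasmids into every line and probe reduced medium for FLAG, looking for precursor at 35–40 kDa and mature protein at 12–15 kDa. Then I'll compare mature / (mature + precursor) for mutant and wild type within each line, bearing in mind that matrix-bound precursor can inflate it.

Where the small band persists, I'll try convertase and metalloproteinase inhibitors separately and test a double mutant, checking that it is secreted. Only cultures with negligible mature protein will count as precursor conditions.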